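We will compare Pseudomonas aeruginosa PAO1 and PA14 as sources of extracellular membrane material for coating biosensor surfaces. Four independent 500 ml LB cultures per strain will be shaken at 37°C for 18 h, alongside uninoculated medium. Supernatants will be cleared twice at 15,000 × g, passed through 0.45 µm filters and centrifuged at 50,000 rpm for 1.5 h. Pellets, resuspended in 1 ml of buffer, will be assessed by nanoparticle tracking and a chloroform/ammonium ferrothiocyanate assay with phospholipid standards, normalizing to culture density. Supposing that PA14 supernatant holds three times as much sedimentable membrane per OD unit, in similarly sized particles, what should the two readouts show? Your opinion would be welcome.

Clearing and filtration remove cells and large debris, and ultracentrifugation collects the small membrane particles that remain. Nanoparticle tracking counts and sizes these by their Brownian motion. Ammonium ferrothiocyanate forms a coloured, chloroform-soluble complex with phospholipids, giving an independent measure of the amount of membrane. At a given particle size and similar lipid composition, count and phospholipid scale together.

Fragments from cells that lysed during the 18 h could also pass the filter and register in both assays. That would matter if the aim were to measure vesicle secretion by intact cells. Here the aim is to obtain membrane for coating, and such fragments are part of the sedimentable membrane being compared, so their origin does not alter the prediction.

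PA14 should therefore give roughly three times as many particles and three times as much phospholipid per OD unit as PAO1, after subtracting the medium blank. The size distributions should overlap, and phospholipid per particle should be about equal. Four cultures per strain should resolve that difference, making PA14 the higher-yielding source.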